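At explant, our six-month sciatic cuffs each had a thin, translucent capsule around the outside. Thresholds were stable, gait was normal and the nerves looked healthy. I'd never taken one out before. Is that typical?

Yes, that's typical, and it's a good result at six months. The body walls off almost any implant with a layer of collagen, and a thin, translucent one indicates a mild, settled response. Together with stable thresholds, normal gait and healthy looking nerves, it gives you no reason to change the cuff or the surgery. You will often find a similar film between the cuff and nerve too.

Trouble looks quite different: thick, opaque tissue, pus, or a nerve that is discolored, pinched under the cuff or swollen at its edges.

If you have more to take out, a few habits will get the most from them:

1. Record a final threshold and impedance before disturbing anything, then photograph the cuff in place with a scale.
2. Cut the capsule along the cuff's opening and ease the cuff off without pulling on the lead, since traction can create damage that looks real on histology.
3. For terminal explants, take nerve from under the cuff, either side of it and the opposite leg, marking the proximal end. Fixing it before removing the cuff preserves the interface best.
4. Use formalin and a trichrome stain for capsule thickness, or glutaraldehyde, osmium and resin sections if you want to measure myelin.

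Histology is only needed if you plan to claim the nerve was undamaged, since gait can miss mild fiber loss. Otherwise, note the appearance and carry on.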